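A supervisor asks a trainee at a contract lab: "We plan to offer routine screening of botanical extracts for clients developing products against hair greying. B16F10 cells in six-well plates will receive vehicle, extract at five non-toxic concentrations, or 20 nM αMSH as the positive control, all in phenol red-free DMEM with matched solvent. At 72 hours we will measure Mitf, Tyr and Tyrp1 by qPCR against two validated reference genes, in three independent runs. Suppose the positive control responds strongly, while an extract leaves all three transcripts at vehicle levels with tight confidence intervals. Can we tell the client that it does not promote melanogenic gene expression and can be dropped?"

The proposed conclusion requires that the assay can detect induction, that an active extract would still show its effect at 72 hours, and that it would act on otherwise unstimulated cells. The strong αMSH response establishes the first point. Matched solvent, non-toxic doses and validated reference genes dispose of the usual artifacts, while tight intervals exclude a sizeable effect hidden by noise.

Timing is less secure. Mitf transcription responds to cAMP within hours and can then subside, so a short-lived constituent could produce a pulse that is missed. Tyr and Tyrp1 respond later and offer some protection, making a large, sustained induction unlikely to escape notice, although a brief one could.

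The weakest step is treating unstimulated cells as representative. Follicular melanocytes receive melanocortin and other signals from their neighbors, whereas these wells receive no added stimulus. Consider an extract containing a modest phosphodiesterase inhibitor, a plausible activity among plant flavonoids and alkaloids. With little cAMP being made, slowing its breakdown may leave transcription unchanged. With the receptor partly activated, the same extract could raise all three transcripts substantially. An extract that protects αMSH signaling from oxidative suppression could likewise look inert. Either would give exactly the result described, with equally tight intervals, and either could interest a client working on greying. The positive control cannot exclude this, because αMSH and extract never share a well.

The client can be told only that the extract did not raise these basal transcripts at 72 hours at the concentrations tested. Dropping it on that evidence carries a real risk of discarding an active product. The routine screen should add extract combined with a submaximal αMSH dose, compared with that dose alone, and include an early harvest. An extract that remains negative can reasonably be deprioritized for melanogenic gene induction.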